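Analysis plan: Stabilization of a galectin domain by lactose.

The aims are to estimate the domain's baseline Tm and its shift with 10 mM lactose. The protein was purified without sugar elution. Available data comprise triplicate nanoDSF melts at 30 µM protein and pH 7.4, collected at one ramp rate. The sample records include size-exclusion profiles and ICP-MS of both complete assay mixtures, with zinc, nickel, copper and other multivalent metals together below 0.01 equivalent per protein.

The existing melts will be analyzed directly. A paired Chelex comparison is needed when protein, buffer or ligand might contribute enough unnoticed metal to stabilize the fold. The elemental analysis covers all three sources and leaves too little metal to occupy a meaningful fraction of the protein, so no stripping step is planned.

Each Tm will be taken from the first-derivative extremum of the 350/330 nm fluorescence ratio. We will report the mean and standard deviation for each condition and calculate the shift as Tm(with lactose) − Tm(alone).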